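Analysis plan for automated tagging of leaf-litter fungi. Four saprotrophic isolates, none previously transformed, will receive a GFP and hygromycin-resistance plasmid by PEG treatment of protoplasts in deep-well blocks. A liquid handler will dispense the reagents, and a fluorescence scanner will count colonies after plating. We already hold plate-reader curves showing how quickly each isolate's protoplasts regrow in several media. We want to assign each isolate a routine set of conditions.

Cross the buffer sugar with PEG concentration for every isolate, and rank the combinations by transformant count. Use mannitol, sorbitol and sucrose at 200 g/L in both the Tris-calcium buffer and the PEG solution, with 20%, 40% and 60% PEG4000. Triplicates require 27 wells per isolate. Add no-DNA controls and 1.10 M sucrose wells for an equimolar comparison. Keep the protoplast batch, DNA dose and plating medium constant within each isolate.

The growth curves will not be used to eliminate buffers, because a sugar that gives excellent regrowth may yield almost no transformants. A single sorbitol reservoir could likewise make a usable isolate appear untransformable, as could one unsuitable PEG level.

Retain mannitol even though it is nearly saturated and awkward to dispense. Dissolve it warm and inspect the tips for crystals. With 40% PEG it can improve Ilyonectria yields by tens of times, although the evidence is limited and other genera may differ.

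Accept each winning condition once its colonies pass PCR and fluorescence checks against the parent after six subcultures.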